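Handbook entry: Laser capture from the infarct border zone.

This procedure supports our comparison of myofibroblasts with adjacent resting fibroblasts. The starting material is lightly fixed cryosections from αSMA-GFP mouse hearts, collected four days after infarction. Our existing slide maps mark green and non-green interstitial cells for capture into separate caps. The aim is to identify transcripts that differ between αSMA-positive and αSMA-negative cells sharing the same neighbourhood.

Do not cut from the GFP maps alone. At day 4, expect about four fifths of the cells containing αSMA to show no GFP, although green cells are mostly genuine. Even perfect dissection would put myofibroblasts in the resting cap. Reporter delay is the likely cause, but the evidence is thin, so check your own sections.

1. Co-stain spare day-4 sections for GFP and αSMA. Agreement changes with time, so older scars cannot validate this harvest.
2. Exclude immune, endothelial and mural cells using markers and position, because vessel walls contain αSMA regardless of injury.
3. Set thresholds with injured nontransgenic tissue, uninjured heart and controls omitting one label at a time. Process them identically so that their backgrounds are comparable.
4. Count p, the fraction of fibroblasts containing αSMA; s, the fraction of those showing GFP; and v, the fraction of green fibroblasts containing αSMA. A high v alone reveals nothing about missed cells.
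5. Calculate c = p(1 − s)/(1 − ps/v), the fraction of dark fibroblasts containing αSMA. If half of all fibroblasts have the protein, expect nearly half the day-4 dark pool to have it too.
6. Capture by GFP only if s and v exceed 90% and c is below 10%. These are working targets for limiting dilution of the comparison.
7. Otherwise, capture by αSMA antibody staining, requiring negative cells to lack both signals. Include RNase inhibitors, use fixation-compatible extraction and library kits, and pilot RNA quality, because staining can degrade RNA.
8. If staining is unworkable, validate a later harvest. Both s and v can exceed 90% by day 10, although you will be studying a later stage of repair.
9. Before sequencing, confirm αSMA protein status in stained images and measure Acta2 RNA in both pools. Watch the negative pool most closely, because missed myofibroblasts end up there.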